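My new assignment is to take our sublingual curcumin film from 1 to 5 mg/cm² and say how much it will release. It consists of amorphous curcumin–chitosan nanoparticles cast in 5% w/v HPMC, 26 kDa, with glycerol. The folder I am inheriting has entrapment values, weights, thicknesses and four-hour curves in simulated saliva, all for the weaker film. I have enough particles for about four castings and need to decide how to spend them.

My first impulse is to multiply the old released mass by five, or to promise at least the old amount. Neither is safe. With these particles in this HPMC, release collapses at 5 mg/cm², and the mass released can drop by more than half. Repeating the entrapment, weight and thickness checks would not reveal that.

I don't know why it happens. Curcumin might precipitate within the gel, or it might escape, precipitate in the medium and get caught on the filter. I shouldn't design around either guess.

I won't spend particles on small adjustments. Substituting 5% w/w propylene glycol for glycerol does not bring release back. Polyvinyl alcohol or alginate at one-tenth of the HPMC mass improves a lightly loaded film, but fails at high loading and lowers entrapment. Unmodified pregelatinized starch avoids the collapse, although it levels off below hydroxypropyl starch, which releases most of the dose in four hours with entrapment similar to HPMC.

That settles my four castings. I will make HPMC and hydroxypropyl starch films at both 1 and 5 mg/cm², since matrices that look alike at low loading can separate sharply at high loading.

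For the starch films, I will pregelatinize 15% w/v hydroxypropyl starch at 80 °C, use 5% w/w glycerol, and mix in the particles once it has cooled. I will cast to a liquid height of 4 mm and dry for 3 hours at 60 °C.

Then I will run equal areas of all four films together in simulated saliva. For each, I will calculate milligrams released, correcting for withdrawn samples, and divide by the assayed content to get the percentage.

I must also check thickness, content uniformity and stored samples, because the starch film is thicker, just misses the uniformity limit and crystallizes somewhat under accelerated storage.

I will develop the starch film and quote only the release I measure at 5 mg/cm².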